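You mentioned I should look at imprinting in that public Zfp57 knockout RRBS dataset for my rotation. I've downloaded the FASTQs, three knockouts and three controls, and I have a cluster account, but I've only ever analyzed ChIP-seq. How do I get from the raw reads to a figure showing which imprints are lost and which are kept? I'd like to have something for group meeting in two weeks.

Use Trim Galore and Bismark, then plot methylation per imprinting control region (ICR) in R. Two weeks is realistic if you get one sample working first.

1. Check the paper for the library kit, strain and knockout type. Maternal-zygotic knockouts lose more than zygotic ones, and cultured ES cells can lose imprints even in controls.
2. Run FastQC and `trim_galore --rrbs`, adding `--paired` if appropriate. NuGEN libraries need their own trimming procedure.
3. Index the mouse genome with `bismark_genome_preparation` and align with Bismark. Unlike ChIP-seq, don't deduplicate, because RRBS reads naturally share start sites.
4. Run `bismark_methylation_extractor --bedGraph`. CHH methylation around 1% or lower suggests good conversion, though ES cells can run higher.
5. Get published germline ICR coordinates, matching your assembly and chromosome names. These can split or truncate an ICR, so first plot all covered CpGs, including gaps between intervals and 1 to 2 kb flanks. Merge or extend only where adjoining CpGs consistently read near 50% in controls and much lower in knockouts. Overlap the same final intervals with every coverage file, and report any revisions as provisional, alongside the original results.
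6. Keep CpGs with at least 10 reads in every sample, relaxing to five if sparse. For ICRs with at least three CpGs, divide summed methylated counts by total counts per sample.
7. Plot each ICR with six dots colored by genotype, ordered by methylation loss, with a line at 50%.

Controls and retained imprints should sit near 50%, while lost ones fall toward zero. Snrpn is a good positive control for loss. RRBS will miss some ICRs, so label those "no data" after checking their gaps and flanks. If installation drags, nf-core/methylseq with `--rrbs` handles steps 2 to 4.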